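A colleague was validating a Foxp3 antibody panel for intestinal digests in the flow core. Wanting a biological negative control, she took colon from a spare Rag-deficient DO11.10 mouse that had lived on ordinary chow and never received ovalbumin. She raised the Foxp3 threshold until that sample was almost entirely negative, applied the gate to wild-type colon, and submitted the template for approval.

The gate needs to be redrawn, because the negative control may contain real Tregs. In this strain, the Foxp3+ share of intestinal CD4+ T cells can surpass the wild-type share, which is roughly 10–30% in lamina propria. That can happen with no Tregs in the thymus and very few in the spleen, probably because the receptor also recognizes something in food or microbes. Gating those cells away would undercount Tregs in every later sample.

Reset the threshold using a fluorescence-minus-one control and the Foxp3-negative cells within each digest. Then stain thymus, spleen and colon from untreated transgenic mice. If a colonic population appears, confirm that it bears the transgenic receptor, is missing from the thymus and is smaller in mice raised on purified diet. It need not disappear on that diet. Helios, Neuropilin-1 and Treg-specific demethylation will not reveal its source, since all three can resemble thymic Tregs.

The evidence is limited and varies among laboratories. Test each tissue on each diet here before listing it as a negative control.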